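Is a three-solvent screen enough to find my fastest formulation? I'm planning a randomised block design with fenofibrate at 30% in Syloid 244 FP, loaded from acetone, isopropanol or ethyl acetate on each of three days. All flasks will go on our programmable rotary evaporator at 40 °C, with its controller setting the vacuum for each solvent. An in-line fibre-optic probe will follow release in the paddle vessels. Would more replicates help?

Every flask in your design is evaporated at 40 °C under vacuum. With all three solvents, that makes this powder release more slowly than atmospheric boiling does, typically by some 25 percentage points. Solvent has less influence on initial release, so extra replicates would only rank three slow preparations more precisely. Switch off the vacuum program, open the vent, and evaporate from ethyl acetate at 77 °C and 50 rpm. Once the liquid has disappeared, dry for half an hour below 10 mbar, and take that powder to your probe.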